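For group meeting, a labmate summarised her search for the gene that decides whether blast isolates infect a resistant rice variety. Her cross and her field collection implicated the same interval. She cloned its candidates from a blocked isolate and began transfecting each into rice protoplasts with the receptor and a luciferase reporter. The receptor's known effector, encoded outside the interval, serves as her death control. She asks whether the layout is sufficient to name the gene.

Genetic maps reveal only what differs between isolates, so an effector that they all share leaves no peak. Her interval may instead hold a suppressor that is active in infecting isolates. Her layout would miss it twice over, because she has not cloned the active allele and her candidate wells contain no response to suppress.

She should check whether infecting isolates express the known effector intact, and clone their alleles of every candidate differing in protein or expression. Each allele then goes into two mixtures, one with receptor and one with receptor plus effector. Effector dose must stay constant, with neutral DNA filling the gaps and receptor-free wells checking toxicity and reporter effects.

Within each preparation, she should calculate rescue as (S − D)/(B − D), where S is the three-component signal, D is receptor plus effector, and B is receptor alone. Partial rescue counts if only the infecting allele gives it and neither allele changes the baseline. Receptor-dependent death from only the blocked allele would indicate ordinary recognition. Either result should predict phenotypes across her collection before she names the gene.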